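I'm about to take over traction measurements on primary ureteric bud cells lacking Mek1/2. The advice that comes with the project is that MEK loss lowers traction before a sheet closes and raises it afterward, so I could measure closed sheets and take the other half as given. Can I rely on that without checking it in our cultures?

No, I can't. The reversal is established for U0126 in a ureteric bud cell line on fibronectin-coated 25 kPa gels. There, inhibited cells pull about equally at 80% and 100% confluence, while controls go from above them to below them, a nearly threefold difference.

Deleting Mek1/2 does raise traction in primary cells grown out for 48 h on such gels. But the decrease at 80% and the flat response come from the drug alone. Whether knockouts or primary cells reverse is unsettled, so I'd be reporting an assumption as half my result.

What I can borrow is the design. I need control and knockout cultures at about 80% and 100%, measured together on one gel batch after equal time in culture. I'll keep open and closed fields apart, calculate root mean square traction under the cells, and count cells per area in case the genotypes pack differently. Absolute values across independent preparations will show whether either genotype changes.

I'll request enough material for all four conditions and report each coverage from its own measurements.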